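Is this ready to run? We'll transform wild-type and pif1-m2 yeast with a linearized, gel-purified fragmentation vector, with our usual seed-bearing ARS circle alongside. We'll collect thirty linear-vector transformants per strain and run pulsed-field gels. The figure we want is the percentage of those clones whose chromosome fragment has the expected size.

Carryover of uncut DNA is the usual concern, but your gel purification addresses that.

You do have a control that may respond to the condition being tested, and dividing by such a control distorts a comparison. In mice, an unfamiliar injection can increase water drinking, probably through stress, so sucrose's share of intake falls with little change in sucrose drunk. Likewise, a seed-bearing circle can give few or no pif1-m2 colonies, probably because of its telomeric repeats, so repair efficiencies need a seed-free control in both strains.

That distortion requires the circle's count to enter the calculation, however, and your denominator is thirty clones. Even an empty circle plate couldn't change their fragment sizes. Go ahead as planned, and report the correctly sized clones out of thirty for each strain.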